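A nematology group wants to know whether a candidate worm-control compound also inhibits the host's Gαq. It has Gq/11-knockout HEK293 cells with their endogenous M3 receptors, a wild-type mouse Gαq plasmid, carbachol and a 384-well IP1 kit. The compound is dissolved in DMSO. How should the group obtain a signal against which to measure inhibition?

Model answer: The cells' own Gq and G11 might be expected to swamp the measurement, but both are knocked out.

More relevant is that a standard assay is being applied to an introduced protein, and weak responders can fall below detection. Likewise, a spin that pellets clusters of the enzyme CaMKII's alpha form misses most beta clusters, probably because they are smaller or looser. Nematode Gαq can be silent in these cells until RIC-8A and extra M3 are supplied together, although reports are mixed and anyone using it should check.

That problem requires a protein that responds poorly in this host. The one being tested is mouse Gαq, which needs neither addition. Transfect it alone, with an empty-vector control. After 48 hours, titrate carbachol for 40 minutes in LiCl buffer, choose a dose from that curve, and test the compound against matched DMSO.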